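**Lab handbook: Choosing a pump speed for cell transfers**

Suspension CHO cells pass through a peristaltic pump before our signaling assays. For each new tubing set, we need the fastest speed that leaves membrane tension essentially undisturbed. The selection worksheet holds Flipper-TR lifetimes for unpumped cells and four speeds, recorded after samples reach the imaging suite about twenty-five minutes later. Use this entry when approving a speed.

1. Repeat the measurement with cells stained alive before pumping, because recovery during transport can make every speed look gentle.
2. Fix immediately at the outlet (4% paraformaldehyde, 15 minutes, room temperature), since stretch-related lifetime increases can survive fixation.
3. Identically fix unpumped cells, cells in full-strength PBS, and cells still swollen in half-strength PBS, because this approach has limited validation.
4. Approve the fastest speed matching the fixed unpumped lifetime only if swollen cells read above isotonic ones. Otherwise, fix sooner or image live, because the signal may have been lost.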